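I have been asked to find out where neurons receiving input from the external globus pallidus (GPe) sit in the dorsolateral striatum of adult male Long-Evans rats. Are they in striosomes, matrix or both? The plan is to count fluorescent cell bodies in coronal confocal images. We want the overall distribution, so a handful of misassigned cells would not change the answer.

My instinct is to rule out AAV1, since it can travel backward and the striatum sends so many axons to GPe. But that predicts the wrong picture. FluoroGold from GPe fills both compartments evenly, whereas AAV1-Flpo with a striatal Flp-dependent reporter marks almost nothing outside matrix, where GPe boutons are about five times denser. The virus probably crosses synapses forward, though nobody has excluded retrograde uptake that prefers matrix.

The pattern isn't the same in every lab, so our lot needs a pilot. I'll use this procedure, which hasn't been tested against other options.

1. I'll inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL.
2. A week later I'll put the reporter into dorsolateral striatum, then allow more than two weeks.
3. Separate rats will get an anterograde tracer or 5% FluoroGold at the Flpo coordinates, with at least four days between FluoroGold and perfusion. These show me what each direction looks like.
4. Control rats will get no Flpo, only the dependent reporter and a constitutive reporter of another color in the same capsid. That will expose leak or uneven transduction.
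5. I'll stain for mu-opioid receptor and count within equal areas of striosome and neighboring matrix. Raw totals would favor matrix simply because there is more of it.
6. I'll confirm the important connections by optogenetic recording, which tells me that a cell gets input without telling me how the virus arrived.

I won't reuse these animals to ask whether the cells project back to GPe, because a few retrograde cells could create that result by themselves.

If the pilot resembles FluoroGold, or either control fails, I'll map the input another way. If it resembles the boutons and the controls are clean, I'll run the cohort and write "putative recipients" in the legends.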